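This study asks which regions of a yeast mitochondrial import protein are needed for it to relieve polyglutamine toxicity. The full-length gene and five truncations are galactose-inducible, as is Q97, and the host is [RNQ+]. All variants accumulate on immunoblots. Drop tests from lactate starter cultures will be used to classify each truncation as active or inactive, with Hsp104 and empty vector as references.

The primary endpoint will be uniform spot growth after an overnight galactose preculture. When induction begins on the plate, Q97 can aggregate before a suppressor takes effect. Active truncations could then yield only stray colonies, leading us to label dispensable regions essential.

Fresh, independent transformants from one stock will be grown in selective lactate at 30°C and split between lactate and selective 2% galactose overnight. Both sets will be density-matched and spotted in tenfold steps on selective galactose and glucose. An active variant must reproducibly outgrow preinduced empty vector. Preinduced glucose spots need not match, since they also reflect killing.

The secondary endpoint will be the number of isolated colonies in direct spots. A recurring excess over vector will support activity.

Active variants will be retransformed, checked for Q97 expression and fractionated for Rnq1. Gradual seed loss is the probable explanation for the benefit of preculture, but has been examined little. We will therefore set the induction length in a pilot, requiring even Hsp104 growth and continued inhibition of vector.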